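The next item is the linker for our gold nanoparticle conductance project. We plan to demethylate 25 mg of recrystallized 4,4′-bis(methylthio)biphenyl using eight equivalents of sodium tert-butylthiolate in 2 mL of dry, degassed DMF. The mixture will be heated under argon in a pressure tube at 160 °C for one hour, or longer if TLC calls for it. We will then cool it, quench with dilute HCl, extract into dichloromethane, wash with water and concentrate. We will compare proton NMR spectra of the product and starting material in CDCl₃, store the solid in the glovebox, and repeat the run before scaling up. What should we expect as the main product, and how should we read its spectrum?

We have about 0.10 mmol of substrate and 0.8 mmol of thiolate, which should attack the methyl groups to release tert-butyl methyl sulfide and the aryl thiolates. Acid then gives biphenyl-4,4′-dithiol, at most about 22 mg. Substitution on these unactivated rings is unlikely. The second demethylation will be slower than the first, but excess reagent and the option of longer heating should cover that.

Oxidation is harder to dismiss. Argon protects the reaction and the glovebox protects the solid, but opening the cooled tube exposes aryl thiolate to air alongside roughly six equivalents of leftover tert-butylthiolate. At this scale, about 12 mL of air holds enough oxygen to turn every aryl sulfur into a mixed tert-butyl disulfide, and insoluble disulfide oligomers could also form. We cannot be sure how fast that would happen, but it should slow greatly after acidification. Either product would lack the methyl signal, so its disappearance alone could mislead us.

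In CDCl₃, the dithiol should show an SH singlet near 3.5 ppm, integrating to about two protons against eight in the aromatic doublets around 7.3 to 7.5 ppm. A surviving singlet near 2.5 ppm means incomplete demethylation. A persistent singlet near 1.3 ppm with deficient SH suggests mixed disulfide, while peaks near 2.88, 2.96 and 8.02 ppm are DMF. Any solid that refuses to dissolve may be oligomer that the spectrum cannot see.

We will run the reaction as planned, but add degassed HCl under argon until the mixture is acidic before exposing it to air. We expect the dithiol as the main product, and will accept that assignment when the sample dissolves fully and shows the two-to-eight integral without appreciable methyl or tert-butyl signals.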